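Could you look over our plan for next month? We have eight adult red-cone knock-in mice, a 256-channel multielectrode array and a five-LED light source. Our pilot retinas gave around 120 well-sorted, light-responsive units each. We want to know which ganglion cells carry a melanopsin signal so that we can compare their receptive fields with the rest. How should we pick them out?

The natural first move is to block synapses and see what still fires to 10 s light steps. Expect that to find only about a third of your candidates, probably mostly M1 cells. Weaker melanopsin currents probably need synaptic drive to affect spiking, so add a test before the drugs.

Build melanopsin-high and melanopsin-low spectra that match for both cone opsins and are each bright enough to saturate rods. After 90 minutes of dark adaptation, interleave ten 10 s steps of each, with 80 s dark gaps. Pass units that fire more to the high spectrum in the last 5 s or following 10 s (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s.

Then add 80 µM DNQX and 130 µM DL-AP4, confirm that flash responses vanish, and test ten bright 10 s steps at 460 nm against baseline, using the same threshold.

Accept either pass as putative melanopsin input. The tests find almost separate populations, so demanding both would discard nearly everything. Results across labs are mixed, so check your false-positive rate in melanopsin knockouts.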